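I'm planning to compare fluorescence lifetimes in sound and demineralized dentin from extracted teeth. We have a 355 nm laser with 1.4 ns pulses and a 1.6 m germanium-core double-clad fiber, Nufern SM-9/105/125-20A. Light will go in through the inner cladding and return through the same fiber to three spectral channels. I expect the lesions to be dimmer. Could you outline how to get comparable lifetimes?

Every laser shot excites the fiber as well as the tooth. The fiber's emission, probably generated mainly near the entrance, reaches the detector first. Dentin emission follows about 16 ns later, after the journey out and back. Your filters will pass both wherever their spectra overlap, and a whole-trace calculation will make a lesion appear shorter-lived merely for being dim.

Begin by testing the completed probe in saline and on your darkest lesion at the intended power. In all three channels, look for a blank that stays below saturation and regains baseline before the dentin pulse appears. Should the pulses merge, lengthen the fiber, and use blank subtraction if they still do.

Otherwise, place a gate at the low point between them, preserving all of the dentin's rise and decay. Find the intensity-weighted mean time of the retained light and subtract that of the instrument response, including propagation through the probe. Use this difference as the lifetime for both sound and demineralized sites.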